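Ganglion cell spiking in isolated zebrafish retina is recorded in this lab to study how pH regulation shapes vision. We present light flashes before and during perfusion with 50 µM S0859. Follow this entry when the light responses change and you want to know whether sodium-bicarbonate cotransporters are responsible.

1. Check GABA-A receptors first, because this dose can abolish their responses within minutes while sparing glutamatergic currents. The evidence is slim and comes from culture.
2. Puff 30 µM isoguvacine in tetrodotoxin before, during and after treatment, recording whole-cell at several voltages with controlled chloride and pH. Fit I = g(V − E_GABA). If 1 − g_drug/g_baseline exceeds vehicle rundown, receptor block may explain the altered spiking.
3. Credit transporters only when an independent manipulation, such as knockdown, reproduces the change with GABA-A conductance intact, because S0859 alone cannot separate the mechanisms.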